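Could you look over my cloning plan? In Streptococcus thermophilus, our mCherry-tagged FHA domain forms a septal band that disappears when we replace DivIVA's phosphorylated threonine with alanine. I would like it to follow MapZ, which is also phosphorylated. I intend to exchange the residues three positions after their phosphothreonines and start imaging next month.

That exchange may leave DivIVA recruiting and MapZ invisible, because recruitment can involve surfaces beyond the phosphopeptide. First model the domain with each whole phosphoprotein and find outside contacts unique to DivIVA. Mutate them in DivIVA, in the sensor, and in both, then measure septal signal. Trust a decrease only if phosphorylation and sensor abundance are unchanged and aggregates are absent. Also image FHA domains with other peptide preferences. If all follow DivIVA, it may simply supply most of the accessible phosphothreonine. The evidence is thin, so don't schedule experiments around a successful switch.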